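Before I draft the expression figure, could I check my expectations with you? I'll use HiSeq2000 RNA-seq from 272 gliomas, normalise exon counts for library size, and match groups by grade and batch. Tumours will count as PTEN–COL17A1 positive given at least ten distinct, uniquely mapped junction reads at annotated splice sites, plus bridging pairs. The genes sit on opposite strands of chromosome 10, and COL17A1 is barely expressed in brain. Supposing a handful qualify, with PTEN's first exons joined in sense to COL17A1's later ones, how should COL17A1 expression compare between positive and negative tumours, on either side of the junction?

The first thing I'd think about is which promoter drives which exons. PTEN is broadly expressed, including in brain, whereas COL17A1's own promoter is nearly silent there. A sense fusion puts the later COL17A1 exons under PTEN's promoter and leaves the earlier ones out of the transcript. With the genes on opposite strands, ordinary read-through can't do that, but a rearrangement such as an inversion can.

Could the junction reads have come from library preparation or misalignment? Template switching and stray ligation mostly involve abundant transcripts and give scattered joins. Here they would have to pick a barely present RNA and hit the same exon boundaries repeatedly, in just a few tumours. Misalignment would need a similar sequence elsewhere, which unique mapping and bridging pairs guard against, and it would tend to recur across the cohort. With ten distinct reads required, I'd treat the calls as real fusion transcripts.

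The downstream exons should therefore be expressed at a level set by PTEN's promoter and the stability of the fusion RNA. Against a baseline near zero, even modest expression will stand out, although the exact fold change will be unstable. A whole-gene value would hide where the increase begins, so I'd plot normalised counts exon by exon in transcript order, showing each positive tumour with its junction marked.

Upstream of the junction, expect COL17A1 to be near background in both groups. Downstream, expect a sharp step up in the positive tumours that continues to the 3′ end, while the negative tumours stay near background.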